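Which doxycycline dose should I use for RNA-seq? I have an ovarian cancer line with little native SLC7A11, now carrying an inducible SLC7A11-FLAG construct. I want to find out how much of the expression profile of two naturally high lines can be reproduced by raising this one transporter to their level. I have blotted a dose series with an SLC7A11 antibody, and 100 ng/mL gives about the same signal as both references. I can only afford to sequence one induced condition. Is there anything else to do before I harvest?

Yes, choose the dose by cystine uptake. You will probably need more induction than the blot suggests, because introduced SLC7A11 tends to transport less than the same amount of native protein, even at modest levels. The suspected cause is competition with other transporters for SLC3A2, which brings it to the membrane. If you sequence an underpowered condition, you may wrongly dismiss genes as unresponsive to SLC7A11.

1. Plate the parent, both references and a dose series in 12-well plates. Include doses giving bands clearly stronger than the references, plus spare wells for cell counts and lysates.
2. Keep the cells unstressed. Peroxide increases uptake, and loss of intracellular glutamate reduces it.
3. Run a time course in medium containing 5 µM cystine and 0.04 µCi of [14C]cystine per well, and pick a time in the linear range.
4. Assay all conditions together, including erastin or knockout controls for specificity. Wash, lyse and count.
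5. Calculate fold uptake = (background-corrected counts per cell in the sample) / (background-corrected counts per cell in the parent). Naturally high lines may be around tenfold, but your references set the target.
6. Choose the dose that reaches that target, however heavy its band, and label the samples by fold uptake.
7. Plot uptake per unit of total protein against normalised band intensity to see your own shortfall. If you need its cause, measure surface SLC7A11 and see whether extra SLC3A2 closes the gap.
8. In separate wells, check that the induced cells respond to 1 mM hydrogen peroxide as the references do. Glucose withdrawal is less informative, since both moderate and high uptake sensitise cells to it.

A strong SLC3A2 band does not let you skip this. Nor can you just double the dose. The mismatch is known from only a few C-terminally tagged lines, its size is unsettled, and the tag or cell background may contribute.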